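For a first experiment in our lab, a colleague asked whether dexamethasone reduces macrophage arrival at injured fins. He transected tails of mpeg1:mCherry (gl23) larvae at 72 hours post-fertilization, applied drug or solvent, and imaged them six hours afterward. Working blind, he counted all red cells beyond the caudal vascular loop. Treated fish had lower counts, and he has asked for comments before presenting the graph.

Labeling this graph "macrophages" could attribute a loss of neutrophils to the wrong cell type. The gl23 line marks some neutrophils too, and six hours is around their recruitment peak. They can raise the apparent macrophage count by roughly a third, so blocking them alone could produce a convincing drop. Blinding, sharper images and nuclear labels cannot correct their identity.

The essential revision is to repeat the experiment in gl23 fish crossed to mpx:GFP (i114). Keep the same region, collect full-depth stacks in both channels, and use siblings with one transgene to set thresholds and assess bleed-through. In single slices, score cells filled with both colors as neutrophils, together with the green-only cells. Count the remaining red cells as macrophages, even if they contain green inclusions.

For each treatment, give the double-positive share of all labeled cells. Existing estimates come from one laboratory and cannot be used to rescue the present graph. If red-only counts still fall, confirm the effect with a csf1r reporter, disregarding its labeled pigment cells.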